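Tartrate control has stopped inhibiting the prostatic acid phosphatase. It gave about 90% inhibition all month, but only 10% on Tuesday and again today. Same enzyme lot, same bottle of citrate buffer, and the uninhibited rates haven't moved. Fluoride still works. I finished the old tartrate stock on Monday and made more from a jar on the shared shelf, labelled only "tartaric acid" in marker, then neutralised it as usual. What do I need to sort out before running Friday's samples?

Replace the stock with one made from labelled L-(+)-tartaric acid or its sodium salt. Inhibition is stereospecific, and my best bet is that the jar holds the D or meso form. Racemic material wouldn't explain it, since half your usual L-tartrate should still give about 80% inhibition.

Before Friday, run these side by side with uninhibited and fluoride controls:

- Test the known L-tartrate at your usual concentration, typically 10 to 20 mM final, adjusted to assay pH. A return to 90% confirms that the suspect stock was at fault.
- Retest the suspect stock after checking your calculation and looking for crystals. A dilution error is the next possibility, and if you neutralised with KOH, poorly soluble potassium bitartrate may have dropped out. Using NaOH avoids that.

If you can't get a delivery in time, borrow some labelled Rochelle salt (potassium sodium L-tartrate tetrahydrate, 282.2 g/mol), which is often kept for biuret and DNS reagents. In the unlikely event that known L-tartrate also fails, check the final reaction pH and try a fresh enzyme aliquot.

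Fluoride can't stand in, because it also inhibits tartrate-resistant acid phosphatase. If the control isn't back by Friday, freeze the samples in aliquots, acidifying any serum to about pH 5 to 6 first. Repeat any tartrate measurements made since Tuesday, and flag the jar for other users.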